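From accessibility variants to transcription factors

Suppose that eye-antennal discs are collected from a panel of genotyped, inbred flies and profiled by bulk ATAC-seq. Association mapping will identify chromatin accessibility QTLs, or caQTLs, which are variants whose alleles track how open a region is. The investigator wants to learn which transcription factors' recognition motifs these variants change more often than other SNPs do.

The standard analysis compares caQTLs with control SNPs across every peak. It detects a strong signal such as Grainyhead and should be retained. The disc is a mixture of cell types, however, and tests within the regions characteristic of each population return dozens of further motifs, some belonging to known eye regulators. A full analysis includes both.

First, obtain a separate single-cell ATAC atlas of the disc. Use cisTopic to find topics, which are groups of co-accessible regions, and convert them into region sets with a binarization threshold of 0.985. Expect roughly two fifths of caQTLs to lie outside all topics. The atlas also cannot recover effects that the bulk mapping failed to detect.

Second, sample 40,000 SNPs at random from across the sets, requiring an accessibility association FDR above 0.95. Score both alleles of these controls and of the caQTLs with Cluster-Buster. A motif counts as changed when the scores differ by more than 3 in either direction.

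Third, for each motif and set, tabulate changed and unchanged variants among caQTLs and controls, and apply Fisher's exact test. Both kinds of variant must come from that set, or a cell type's usual motif content can masquerade as enrichment. Correct across all motif and set combinations, and gather similar motifs into families.

Finally, check the gain, because repeated testing of redundant motifs could account for some of it. Retain one caQTL per peak and rerun both analyses with a single cutoff and control pool, keeping controls restricted by set. Count the families unique to the within-set tests. Do the same for about 100 shuffles of peaks among sets, moving each peak's variants with it and approximately preserving set sizes and caQTL counts. This check is especially important in other tissues or species, where the benefit has yet to be shown.

When the shuffles add about as many families as the real sets, report the pooled result. When the real sets are clearly ahead, take the extra candidates to binding or perturbation experiments.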